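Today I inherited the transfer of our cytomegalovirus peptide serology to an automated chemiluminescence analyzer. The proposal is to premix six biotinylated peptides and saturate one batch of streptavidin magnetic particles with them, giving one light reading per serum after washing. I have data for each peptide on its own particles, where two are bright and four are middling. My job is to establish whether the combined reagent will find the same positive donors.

Each particle will be a shared surface, just like a mixed well. I therefore expect less light than each donor's best peptide gives, despite plentiful antigen, probably because fewer antibodies can bridge matching copies. Donors with only middling responses could turn negative.

I will start with the bright pair in equal shares. Even pairs fare differently from lab to lab, so I will compare each formulation with single-peptide particles on identical sera, subtracting peptide-free background and setting its own cutoff from negatives. Another peptide stays only if it wins more donors than it costs at the same specificity.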